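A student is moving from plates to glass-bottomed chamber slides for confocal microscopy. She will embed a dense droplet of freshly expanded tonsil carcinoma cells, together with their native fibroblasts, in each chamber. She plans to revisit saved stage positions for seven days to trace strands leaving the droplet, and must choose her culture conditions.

Question 1. Should she include collagen I to encourage strands?

Answer: No. Fibroblasts tug on collagen whatever the vessel, and can ruin the gel by about day five, dragging cells from her saved positions.

Question 2. What should she use?

Answer: She should embed in 4 mg/mL Matrigel only, and induce invasion with a 1:1 blend of fibroblast-conditioned medium and complete Endothelial Cell Growth Medium 2.

Question 3. What needs checking?

Answer: The recipe is unproven in chamber slides, so she should confirm that every isolate's untreated gel stays in place all week.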